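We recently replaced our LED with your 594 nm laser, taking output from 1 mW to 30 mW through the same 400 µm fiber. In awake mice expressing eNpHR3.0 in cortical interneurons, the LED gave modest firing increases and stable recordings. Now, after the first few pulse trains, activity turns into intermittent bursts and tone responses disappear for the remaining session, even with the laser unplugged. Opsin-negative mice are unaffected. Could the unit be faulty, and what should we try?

The laser is probably fine. Most likely, excessive interneuron silencing is destabilizing cortex and leaving it bursty, which would explain the persistence after unplugging and the unaffected controls. You have gone from about 8 to 240 mW/mm² at the tip.

Please stop using 30 mW and have veterinary staff review the affected mice. Check your saved LFP for seizures (large synchronous discharges followed by suppression).

Measure output at the tip, then restart near 0.1 mW in a fresh animal. Increase gradually, with pulses of 500 ms or less, 10 to 20 seconds apart. Stop at the first clear rise in spontaneous firing, aiming for 25 to 100%. End stimulation at any bursting that outlasts the light. Results with bright light vary between labs, so compare light-off firing and tone responses before calibration, afterward and at the session's end.

If output fluctuates at low settings, run higher through a neutral density filter, and contact us if it remains unstable. Treat data after bursting began as compromised, including light-off trials.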